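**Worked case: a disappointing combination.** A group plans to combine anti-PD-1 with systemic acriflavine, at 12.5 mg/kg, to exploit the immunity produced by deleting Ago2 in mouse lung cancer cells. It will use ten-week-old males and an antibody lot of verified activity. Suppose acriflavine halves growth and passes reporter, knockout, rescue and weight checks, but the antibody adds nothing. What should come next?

Inactive antibody would be most people's first guess, but the lot is verified. Consider instead that the rationale comes from modifying one compartment, while the therapy enters many. A treatment that also reaches the responding cells may weaken them, even as it delivers the expected outcome another way. Here anti-PD-1 might have fewer leukocytes to act on, and Ago2 could be wrongly abandoned.

Despite passing those checks, acriflavine can halve infiltration and restrain tumors without T and B cells. Deletion roughly triples infiltration and loses its benefit without them. Harm to leukocytes remains a hypothesis, and the evidence across laboratories is mixed.

The group should therefore pause combinations and count CD45+ cells per milligram around day five. It should also compare drug and deletion, each against its control, in normal and Rag2-deficient hosts. If the drug lowers counts, or keeps a benefit that deletion loses, the next step is to put another inhibitor through both tests before returning to anti-PD-1.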